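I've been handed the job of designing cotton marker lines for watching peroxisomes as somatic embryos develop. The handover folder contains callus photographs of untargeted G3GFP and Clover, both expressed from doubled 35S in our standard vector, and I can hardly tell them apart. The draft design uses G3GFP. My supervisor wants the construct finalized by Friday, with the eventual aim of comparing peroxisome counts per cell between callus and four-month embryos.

Green proteins that match in cotton callus can diverge in embryos: G3GFP pales, while Clover and sfGFP hold up. I could therefore mistake fading spots for disappearing peroxisomes. Swapping promoters would miss the likely cause, because doubled 35S can work well at four months.

I'll build with Clover and validate it after differentiation beside an otherwise identical sfGFP fusion, since the evidence covers only one cultivar. That means several independent lines, matched stages, fixed settings and empty-vector subtraction. I'll trust the counts only if both stay bright and their brightness ratio holds.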